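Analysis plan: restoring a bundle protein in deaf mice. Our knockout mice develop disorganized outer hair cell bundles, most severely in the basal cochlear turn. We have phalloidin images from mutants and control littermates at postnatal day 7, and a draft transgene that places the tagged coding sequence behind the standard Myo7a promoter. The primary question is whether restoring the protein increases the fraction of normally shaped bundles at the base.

MYO7A staining in hair cells sums several isoforms, but the standard promoter follows only the canonical one. Its activity is strong in inner hair cells, weak in apical outer hair cells and essentially absent from basal ones, which probably use another transcription start. A failed basal rescue would therefore be uninterpretable. We will replace the draft with CAG, a loxP-flanked stop cassette, the tagged coding sequence and polyA, activated by Atoh1-Cre. Before scoring bundles, we will confirm that basal outer hair cells contain the tag at day 7.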